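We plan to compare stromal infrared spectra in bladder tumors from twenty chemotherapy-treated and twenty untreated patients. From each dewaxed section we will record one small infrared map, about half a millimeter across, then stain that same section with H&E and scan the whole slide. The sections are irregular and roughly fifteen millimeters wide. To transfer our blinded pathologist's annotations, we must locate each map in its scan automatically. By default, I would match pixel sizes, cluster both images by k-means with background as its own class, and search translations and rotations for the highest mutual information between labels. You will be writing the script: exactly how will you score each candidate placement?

I am placing a half-millimeter map in a section with room for several hundred separate fields, each tried at many offsets and angles. The true position has to beat a great many rivals, so I need to know which wrong placement could score best even with a perfect search.

Using the same section removes most anatomical mismatch, and staining distortion should be modest over this distance. Blank glass is harmless, since a constant label gives zero mutual information. Tiny overlaps at the scan border could give inflated scores, but requiring the whole footprint to lie within the scan removes those.

The tissue edge is more serious. Mutual information rewards any consistent pairing of labels, regardless of meaning. If my map contains stroma beside tumor, a placement pairing stroma with tissue and tumor with empty glass can score extremely well. An irregular section offers centimeters of outline to fit that boundary, and tissue separates from glass much more cleanly than H&E color clusters separate tissue types. That impossible match could easily beat the true one and transfer the wrong annotations. Normalizing the mutual information would not forbid it.

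Background is the one class whose meaning I know in both images, so I should enforce that correspondence. I would derive tissue masks from amide absorbance and H&E optical density, and reject placements where they disagree over more than about a tenth of the footprint. That tolerance is my guess at allowing for staining damage. Real holes and edges then still help locate the map.

The default carries too much risk of false edge matches, so I will score only placements passing that mask test. The score will be mutual information between tissue labels, computed on pixels that are tissue in both images, multiplied by the fraction of infrared tissue pixels included. Because uniform stroma may remain ambiguous, maps with a nearly tied, spatially distinct runner-up will be flagged for blinded review before annotations are transferred.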